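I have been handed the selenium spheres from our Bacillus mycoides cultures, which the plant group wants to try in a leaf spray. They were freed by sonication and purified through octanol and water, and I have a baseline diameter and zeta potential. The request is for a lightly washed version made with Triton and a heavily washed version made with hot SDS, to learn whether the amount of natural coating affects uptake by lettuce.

The amount of cap a particle loses does not predict how much it aggregates. That matters here, because my "light" Triton sample could keep more of its lipid-rich coating and still be the more clumped one. We might then blame coating for an uptake difference caused by size. I cannot count on SDS to hold size constant either. For unexplained reasons, it can leave diameter alone or raise it step by step as cap comes off, even with one strain.

So I need two separate descriptions of every sample. I will start from three independent batches and measure everything three times. Each batch supplies an untreated portion, a 2% Triton X-100 portion (20 minutes, 27°C), and 10% SDS portions boiled for 0, 10 and 30 minutes. All get two water washes.

To describe clumping, I will take diameter, polydispersity and zeta potential in water. I will also book the electron microscope and view several fields, since I cannot trust the diameter if polydispersity is high.

To describe the cap, I will pellet and resuspend, assaying the supernatants on their own. Carbohydrate gets phenol-sulfuric acid on whole particles at 490 nm, with chemically made selenium nanoparticles added to the standards until the backgrounds agree. For protein, I will spot filter paper, rinse in methanol, stain with Coomassie, destain and elute, reading at 595 nm against albumin. Lipid goes into 2:1 chloroform:methanol, then through sulfo-phospho-vanillin at 540 nm against oleic acid, which overlooks saturated fatty acids. With everything per milligram dry weight, the share lost is 1 − treated/untreated.

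I should hold my expectation loosely, as the Triton pattern comes from one lab and others' results vary. I will check it in these batches and label the tubes with measured composition and size. None gets labeled "bare," since cap material and perhaps SDS can remain.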